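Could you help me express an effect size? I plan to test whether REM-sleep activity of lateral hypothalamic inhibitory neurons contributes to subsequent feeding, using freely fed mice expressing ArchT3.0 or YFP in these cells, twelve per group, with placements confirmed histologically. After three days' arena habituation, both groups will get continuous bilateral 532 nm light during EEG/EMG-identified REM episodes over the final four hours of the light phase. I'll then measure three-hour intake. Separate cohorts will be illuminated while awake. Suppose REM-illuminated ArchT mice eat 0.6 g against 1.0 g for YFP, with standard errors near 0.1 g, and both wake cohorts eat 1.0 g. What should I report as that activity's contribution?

I first wonder whether silencing would wake the mice or shorten REM, so that they eat less because they slept badly. The YFP group covers heating and visible light, but not an arousal caused by inhibition itself. To explain a 40% fall in intake, though, I would expect to need substantial sleep disruption. Light arrives only during REM, a small fraction of those four hours, and lateral hypothalamic inhibitory neurons tend to promote arousal when activated, so silencing them is an unlikely way to wake a mouse. The EEG/EMG already being recorded will show whether REM duration, bout length or awakenings differ.

I also consider whether prolonged proton pumping, or rebound firing afterwards, could suppress feeding regardless of state. Provided the wake cohorts receive comparable illumination, their unchanged intake argues against that.

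For the arithmetic, the difference is 0.4 g, and combining the two standard errors gives about 0.14 g. The claim that the effect is specific to REM rests on the difference between the REM and wake effects, which is also 0.4 g but has a standard error near 0.2 g if all four groups are similarly variable. That comparison is borderline.

I would report that silencing these neurons during REM reduced subsequent three-hour intake by 0.4 g (95% confidence interval roughly 0.1 to 0.7 g), or 40% relative to YFP controls, with no detected effect of silencing during wake. I would give the opsin-by-state interaction and sleep measures alongside it. That supports a contribution of this activity to feeding, with 40% describing the effect of this silencing protocol.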